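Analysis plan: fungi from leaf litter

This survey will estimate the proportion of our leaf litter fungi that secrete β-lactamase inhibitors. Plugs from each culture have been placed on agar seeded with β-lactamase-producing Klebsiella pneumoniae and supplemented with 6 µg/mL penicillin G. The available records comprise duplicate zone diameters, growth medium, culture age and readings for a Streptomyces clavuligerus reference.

No fungus will be scored negative until tested at 0, 6 and 60 µg/mL penicillin G. The existing records could undercount weak producers, because residual enzyme probably copes with the low dose. A strong reference cannot reveal such losses.

Penicillin-dependent zones will count as candidates, including those appearing only at 60. Zones without penicillin will be tallied separately as antibiotic activity, and blanks throughout as "not detected." Because 60 is a provisional choice for fungi, we will verify even lawn growth and inactive sterile plugs, titrating downward if the lawn thins.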